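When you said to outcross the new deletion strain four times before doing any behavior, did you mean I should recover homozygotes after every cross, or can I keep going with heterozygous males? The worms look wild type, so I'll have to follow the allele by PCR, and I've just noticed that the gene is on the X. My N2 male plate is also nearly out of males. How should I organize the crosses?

You only need homozygotes at the end, but males are hemizygous for the X and pass it only to daughters.

Cross N2 males to mutant hermaphrodites, then cross the sons, all carriers, to N2 hermaphrodites. Mate their daughters singly to N2 males, genotyping each mother after she lays, and repeat with daughters from a positive plate for cross four. Pick about ten L4s per round from plates with roughly half males, to avoid self progeny. Using heterozygous mothers also lets the X recombine. Finally, self a carrier and identify homozygotes by three-primer PCR.

Today, put your remaining males with two or three N2 L4 hermaphrodites on a small spot of food. As backup, heat L4s at 30°C for five to six hours and collect their male offspring.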